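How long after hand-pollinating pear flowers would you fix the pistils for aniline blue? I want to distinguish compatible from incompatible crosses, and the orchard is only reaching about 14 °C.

I'd fix at about 96 hours, with a second batch at six or seven days. At 14 °C, compatible tubes usually need several days to reach the style base, so fixing at 24 to 48 hours can make a good cross look incompatible.

- Include a known compatible cross and a selfed control, with about ten emasculated, bagged flowers per cross and date.
- Fix in 3:1 ethanol to acetic acid for 24 hours, then store in 70% ethanol.
- Score tubes reaching the style base. Incompatible ones mostly stop in the upper half, often with swollen, callose-rich tips.

If you can only collect once, choose day six, especially with cold nights. For a quicker answer, pollinate cut shoots indoors at 20 °C and fix after 72 hours.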